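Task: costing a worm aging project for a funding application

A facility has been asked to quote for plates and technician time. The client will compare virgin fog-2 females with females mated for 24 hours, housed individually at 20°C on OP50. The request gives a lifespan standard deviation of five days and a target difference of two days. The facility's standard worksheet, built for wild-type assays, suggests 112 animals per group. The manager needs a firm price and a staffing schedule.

Likely problem: The worksheet assumes that about nine animals in ten die of old age. Here, fewer than half may do so. Vulval rupture can claim over half of the virgins. Mating for a day makes rupture rare but costs about half the group through internal hatching. Desiccation tends to be minor, so barriers against escape would recover little. The quote would fund only about half the necessary data.

Remedy: Correct the animal count before pricing anything.

1. Find the required age-related deaths from 16 × (standard deviation / difference)². This gives 100 per group for 80% power at two-sided 5% significance.
2. Divide by a retention of 0.40–0.45. This is the largest correction. At 0.40, each group needs 250 females. Price a contingency at 0.33, or about 300 each.
3. Cover unsuccessful matings separately. If seven in ten are assumed to succeed, obtaining 250 mated females takes about 360 pairings.
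4. Cost the setup for about 610 females, plus males, and the follow-up for 500. Animals that are later excluded use plates and scoring time until the day they are lost.
5. Include a pilot and make the final price depend on it. The evidence for these rates is narrow, and other laboratories report mixed outcomes. Schedule the pilot through the final death, since stopping early can miss ruptures and leave the budget too small.
6. Agree on a definition of rupture with the client, and allow time to enter a date and reason for every removal.

Verification: Tabulate removals by reason within each group and compare them with the budget assumptions. Matching totals do not show that the groups remain comparable. The quote should cover two analyses, one of lifespan among females spared rupture and hatching, and one treating those events as deaths, because simply censoring them may bias the answer.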